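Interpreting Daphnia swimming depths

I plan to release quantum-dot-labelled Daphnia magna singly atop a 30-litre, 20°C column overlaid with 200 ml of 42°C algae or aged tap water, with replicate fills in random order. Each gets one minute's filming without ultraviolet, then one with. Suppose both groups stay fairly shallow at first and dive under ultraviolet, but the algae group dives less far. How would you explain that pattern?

The pattern is best explained as a trade-off between feeding and avoiding ultraviolet damage. Both groups detect the threat and seek deeper water, but animals with food at the surface accept more exposure to stay near it.

The warm addition floats, concentrating the algae where ultraviolet is strongest. Diving therefore costs the algae group a feeding opportunity, while the controls lose nothing comparable. Both groups being shallow beforehand shows that the separation develops once there is a danger to weigh. Warmth cannot readily explain it because both additions are at 42°C, and randomised replicate fills guard against order effects and the quirks of a single fill.

Could the algae simply be shading the animals? In a tall 30-litre column, 200 ml forms a layer roughly half a centimetre thick. At ordinary feeding-culture densities, that lets most of the ultraviolet through, and it would take an exceptionally dense suspension to provide real shelter. The shorter dive therefore points to Daphnia moderating their escape when there is food to lose.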